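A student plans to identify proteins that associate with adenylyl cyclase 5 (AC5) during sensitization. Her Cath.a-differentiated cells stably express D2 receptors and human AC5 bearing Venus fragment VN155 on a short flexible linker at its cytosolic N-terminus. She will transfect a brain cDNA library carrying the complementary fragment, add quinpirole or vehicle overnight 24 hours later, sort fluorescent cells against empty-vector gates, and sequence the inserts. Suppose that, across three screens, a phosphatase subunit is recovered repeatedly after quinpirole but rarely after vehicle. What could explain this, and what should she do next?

Let's start with what gets a cell through the gate. A library protein must come close enough to AC5 for Venus to assemble, and enough Venus must accumulate to exceed background. Assembly is essentially irreversible, so we are recording encounters over time. Complexes formed during the first 24 hours appear in both arms, which would blunt a drug difference but would not create one.

Could the tag have left us screening a dead enzyme? It would have to disrupt folding, catalysis or regulation substantially. The N-terminus does contribute to regulation, but the catalytic site is formed by the C1 and C2 domains, and a flexibly linked N-terminal tag is usually tolerated. The same construct is also present in both arms, so the tag alone would not explain selective recovery. A quick cAMP overshoot assay is enough to cover this.

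What else differs between our arms? Overnight D2 signalling could change the abundance of either fusion, and empty-vector gates would not cancel that. However, a general rise in expression should push many weak partners over the gate together. To explain one subunit going repeatedly from rare to common, we would need a sizeable selective increase or a clone sitting just below threshold. Nothing given points to either, and both are easy to check on retesting.

Our likeliest reading is therefore that prolonged D2 activation brings this subunit near AC5, directly or through a scaffold, where it might dephosphorylate AC5 or a regulator. She should confirm that the insert is in frame, retest it alone with vehicle, quinpirole and quinpirole plus a D2 antagonist, and measure both fusion levels, using an unrelated membrane bait for comparison. Co-immunoprecipitation or BRET would then test association without Venus trapping. Finally, she should knock down and rescue the subunit, measuring forskolin-stimulated cAMP after each pretreatment, to learn whether it drives, restrains or merely accompanies sensitization.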